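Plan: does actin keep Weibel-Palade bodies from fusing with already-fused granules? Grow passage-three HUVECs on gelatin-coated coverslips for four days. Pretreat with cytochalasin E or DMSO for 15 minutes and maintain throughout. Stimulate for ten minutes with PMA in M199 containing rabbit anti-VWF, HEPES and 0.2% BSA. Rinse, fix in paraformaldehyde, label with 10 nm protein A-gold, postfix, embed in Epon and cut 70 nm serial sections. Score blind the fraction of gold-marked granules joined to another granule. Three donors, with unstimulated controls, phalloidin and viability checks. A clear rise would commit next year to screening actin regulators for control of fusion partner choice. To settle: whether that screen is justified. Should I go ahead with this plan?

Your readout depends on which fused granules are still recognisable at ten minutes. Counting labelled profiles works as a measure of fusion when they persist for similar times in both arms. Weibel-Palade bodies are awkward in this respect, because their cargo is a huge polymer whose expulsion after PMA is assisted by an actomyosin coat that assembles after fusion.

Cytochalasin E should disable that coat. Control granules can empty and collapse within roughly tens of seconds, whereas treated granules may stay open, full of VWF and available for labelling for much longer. Staying open need not itself make a granule accept another, so what else acts on it during that time? The medium contains anti-VWF, which can enter the pore and cross-link the multimers into a plug. Control granules have an actomyosin coat to push their cargo out, while treated granules face the antibody without that help. Together, drug and antibody could obstruct release far more than either alone, plausibly stalling membrane retrieval and leaving a target for further fusion.

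Having antibody in both arms would not cancel that interaction. You could see a clear rise in every donor, with normal viability and unstimulated controls, that depends on the labelling method.

I would not run it as written. Cross cytochalasin and DMSO with the presence and absence of antibody during stimulation, labelling external VWF after fixation without permeabilisation. Base the screen decision on the antibody-free pair. A rise there would merit follow-up, although it could still reflect impaired release. A rise only with antibody would not justify the screen.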